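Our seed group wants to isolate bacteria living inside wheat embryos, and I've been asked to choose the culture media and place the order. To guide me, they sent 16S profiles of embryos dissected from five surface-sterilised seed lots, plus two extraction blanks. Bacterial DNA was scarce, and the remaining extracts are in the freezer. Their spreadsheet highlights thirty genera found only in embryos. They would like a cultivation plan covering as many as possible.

Before buying media, I need to know which targets exist. "Only in embryos" could describe many reagent contaminants: at a copy per PCR or less, they fall into reactions haphazardly and easily miss two blanks. We could spend months trying to grow kit DNA.

I'll reamplify each blank in several separate reactions. If one contaminant consistently dominates, I can rebuild the list. I'll strip out plant organelle reads and clusters below 50 reads, then take each blank's top five contaminants. Within each embryo sample, the largest of these sets the level C.

Genera exceeding C get media first. Those between a fifth of C and C become provisional targets if all blanks lack them. Those under a fifth get no budget, although some may be real. That fraction has limited evidence behind it, so I'll check it with a diluted, staggered mock community.

Without a consistent contaminant, these sparse samples need replicate PCRs, and only repeatable genera that controls don't account for qualify. Surface carryover remains possible either way. The order waits for the revised list.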